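Samples have colours and glows of their own, and these need not hold still during an experiment. Bacteria grown in dark wood extract can make it paler, probably by breaking down its components. An instrument that judges growth by the light blocked then reports too little, and a sterile blank misses the change.

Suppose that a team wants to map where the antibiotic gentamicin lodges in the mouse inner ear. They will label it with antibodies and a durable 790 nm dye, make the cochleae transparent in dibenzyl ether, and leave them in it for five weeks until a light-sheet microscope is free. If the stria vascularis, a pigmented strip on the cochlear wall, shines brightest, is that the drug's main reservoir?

Here too, coloured material has time to change before the reading, and its contribution will be mistaken for the thing being measured. The stria takes the place of the extract, and the drug label that of the bacteria. This error runs upward, however. After a week or two in this solvent, the stria develops fluorescence at 647 and especially 790 nm, for reasons unknown. It can outshine true labelling and suggest a reservoir whether or not one exists.

A durable dye therefore doesn't make a cochlea safe to store. The team should clear just before each session and image within a week. Alternatively, they can clear in ethyl cinnamate, where background holds steady for several weeks, after checking that the label shows through the extra pigment it leaves. Either way, they should include controls without primary antibody on the same schedule and avoid rocking, which can tear the hearing organ.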